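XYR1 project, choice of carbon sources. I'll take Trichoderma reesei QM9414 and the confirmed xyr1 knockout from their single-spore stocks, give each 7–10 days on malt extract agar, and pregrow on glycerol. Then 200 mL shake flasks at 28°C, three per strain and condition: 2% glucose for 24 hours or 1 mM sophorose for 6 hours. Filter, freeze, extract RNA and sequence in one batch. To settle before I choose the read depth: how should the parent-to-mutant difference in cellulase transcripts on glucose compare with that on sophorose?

If I imagine this ending with a misleading result despite good RNA and tight replicates, where would I look? My first thought is parental cells hiding in the mutant culture, which could affect every replicate equally. Because induced cellulase messages are so abundant, even 1% parent would cap the apparent difference at roughly a hundredfold. But erasing the contrast with glucose would take heavy contamination. I am starting from a confirmed, single-spore knockout, and neither malt extract nor glycerol demands cellulases, so a stray parent has little advantage. That is unlikely, and reads from the deleted xyr1 region would expose it anyway.

My other thought is that the cells might not be experiencing the carbon source on the label. Glucose could run low by 24 hours with a heavy inoculum, relaxing repression. However, 20 g/L is a substantial supply, and derepression without an inducer gives far less cellulase transcript than sophorose does. In the other flasks, carried-over glycerol could blunt induction, but it is a fairly neutral carbon source, and an ordinary wash leaves little behind. Six hours in 1 mM sophorose is a suitable induction, and needs little growth from either strain.

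So I expect a much larger parent-to-mutant difference on sophorose. There the parent should strongly induce cbh1, cbh2 and egl1 while the knockout stays near baseline, giving differences of roughly a hundredfold or more. On glucose, QM9414 retains CRE1-mediated repression, so both strains should have very low cellulase levels, with a small or undetectable difference and noisy ratios from the few reads available.

I would choose roughly 15–20 million reads per library, which is ample for the sophorose effect and for most moderately expressed genes. I would only go deeper if I specifically needed to measure basal cellulase expression on glucose.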